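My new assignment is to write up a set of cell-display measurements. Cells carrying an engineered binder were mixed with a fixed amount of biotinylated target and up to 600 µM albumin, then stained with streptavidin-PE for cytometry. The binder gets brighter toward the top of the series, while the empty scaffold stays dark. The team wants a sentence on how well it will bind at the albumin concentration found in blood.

This fluorescence comes from captured target, and concentrated albumin can boost it while leaving non-binders dark. Subtracting the empty scaffold therefore cannot correct the slope, which might even hide partial competition. Evidence for this effect is sparse, so I need to measure it here.

I will repeat the entire titration beside an unrelated protein that binds the same target but not albumin, comparing background-subtracted, display-normalized fold changes from zero albumin. If both rise alike, I will write "retained binding" without claiming better affinity. If ours lags, I will investigate competition.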